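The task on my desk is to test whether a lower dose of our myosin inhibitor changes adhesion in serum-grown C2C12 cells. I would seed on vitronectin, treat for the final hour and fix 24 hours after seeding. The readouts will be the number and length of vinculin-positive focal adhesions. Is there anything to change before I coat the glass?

I'd reconsider the coating if I needed large αVβ5 networks, because a short culture on vitronectin can miss them and fibrillar collagen I provides them within three days. But I'm measuring only focal adhesions, and vitronectin already gives those after one day. Switching would gain me nothing. I'll coat at 5 µg/mL, seed the inhibitor and vehicle groups equally, and fix both at 24 hours. Then I'll stain for vinculin and measure adhesion number and length with identical settings. The plan stays as it is.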